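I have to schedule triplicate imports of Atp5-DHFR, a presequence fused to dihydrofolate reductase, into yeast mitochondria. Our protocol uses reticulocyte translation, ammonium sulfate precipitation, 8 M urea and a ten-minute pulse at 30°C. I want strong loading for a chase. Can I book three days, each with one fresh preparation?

This protocol puts a protein through conditions that break weak associations, so it could lose useful partners. EDTA does something similar when it splits ribosomes and also releases some of their proteins. For that to hurt me, import would have to depend on the lost partners more than it gains from unfolding. That is probably why precipitation and urea lower import with the strong Su9 and Oxa1 presequences, which are best added directly in lysate.

Mine, though, is the short, weak Atp5 presequence, and this very fusion imports better after the treatment at pulses of five minutes or longer. I will book the three days, denaturing as usual and using about 50 µg of prewarmed mitochondria per sample.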